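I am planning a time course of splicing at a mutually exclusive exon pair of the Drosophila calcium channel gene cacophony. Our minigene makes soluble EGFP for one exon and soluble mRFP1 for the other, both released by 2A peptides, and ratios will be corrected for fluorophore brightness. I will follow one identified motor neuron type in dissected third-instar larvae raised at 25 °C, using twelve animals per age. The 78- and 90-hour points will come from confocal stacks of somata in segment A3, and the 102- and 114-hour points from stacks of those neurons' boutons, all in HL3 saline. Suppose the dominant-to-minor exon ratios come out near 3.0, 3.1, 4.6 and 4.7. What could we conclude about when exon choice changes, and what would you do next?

The tempting reading is that exon choice shifts between 90 and 102 hours. However, that is also exactly when imaging moves from somata to boutons. Within each compartment the ratio barely changes, from 3.0 to 3.1 and from 4.6 to 4.7, so a constant difference between compartments would explain the data equally well.

Several other explanations are weak. Neuron type, temperature and saline are held constant, and twelve animals per age make chance an unlikely cause if scatter is modest. Release by 2A should keep channel sequences from directing the fluorophores to different places, provided it is efficient. An error in the brightness correction would scale all four ratios equally and could not create a step.

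What remains is the assumption that two soluble proteins give the same ratio at the terminal as in the soma. That is plausible, but unmeasured here. Protein reaching the boutons has traveled down a long axon and may be older, so differences in maturation or degradation between EGFP and mRFP1 could alter the ratio. Somata within the nerve cord and boutons on muscle also differ in depth, scattering and background, which may affect the two colors unequally. Subtracting too much background from a dim minor signal could by itself raise the ratio.

A real switch is still possible, although stable fluorescent proteins accumulate the products of earlier splicing. They would tend to show a delayed, gradual change, which makes two plateaus separated by a sharp step somewhat suspicious.

These numbers would therefore not establish when exon choice changes, or whether it changes at all. The next step is to image A3 somata at all four ages with fixed settings, ideally by amending the plan now. As one precaution, boutons should also be imaged in the same larvae at 90 and 102 hours, which measures any compartment offset without extra animals.

If the somatic ratio rises, that would support a change in reporter splicing at or before that interval. The likelier outcome, held with only moderate confidence, is that somata stay near 3 and boutons read near 4.6 at both ages.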